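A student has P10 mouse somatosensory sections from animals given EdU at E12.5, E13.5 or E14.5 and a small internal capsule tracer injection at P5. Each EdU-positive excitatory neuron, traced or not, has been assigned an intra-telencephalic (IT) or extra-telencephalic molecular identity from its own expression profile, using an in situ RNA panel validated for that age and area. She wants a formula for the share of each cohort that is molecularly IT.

Start with how a cell enters the count. In one layer, a cohort contains N excitatory neurons, of which I are IT and N − I are not. The desired fraction is f = I/N.

Suppose subcortical tracer reaches a proportion p of the non-IT cells. It then labels p(N − I) neurons, leaving an unlabeled fraction of

u = 1 − p(1 − f) = f + (1 − p)(1 − f).

The second term is the error made by calling untraced cells IT. With small capsule injections, p is near zero for E12.5 births, so u approaches one whatever f is. A study relying on tracing would then need positive IT identification, obtained by saturating the corpus callosum before pruning.

Here, each identity comes from the cell's own RNA. A neuron missed by the injection keeps its class, so I is counted directly and p never enters the estimate.

The ordinary proportion is therefore right. She should compute I/N for each layer in each animal, then summarize across animals by birth date.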